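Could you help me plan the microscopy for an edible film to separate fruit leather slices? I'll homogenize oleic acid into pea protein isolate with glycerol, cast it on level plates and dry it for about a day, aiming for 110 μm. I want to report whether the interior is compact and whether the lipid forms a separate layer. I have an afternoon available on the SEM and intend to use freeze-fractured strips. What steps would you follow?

Fracture SEM suits this job. It can mislead when pea protein films contain candelilla wax, which gives an unlayered fracture face even though stained sections show three layers optically. Your lipid is oleic acid, and in this protein its unlayered SEM appearance agrees with the other checks. You can use the ordinary procedure.

1. Peel the dried films and mark the side that faced the air, so that you can orient every image. Measure the thickness at several positions.

2. Cut strips from several parts of independently cast films. Keep them in a desiccator before imaging so that they go into the vacuum dry.

3. Wearing eye and cold protection in a ventilated room, cool each strip in liquid nitrogen and snap it with precooled forceps. Discard pieces that bend or tear, since deformation obscures the structure.

4. Mount the pieces with the broken edge upward, recording which way the air side points. Avoid touching the fracture face.

5. Apply a thin conductive coating. Start with a low accelerating voltage and keep exposures short, because the beam can damage protein films.

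6. Capture the entire thickness in one view, then take closer images near the top, in the middle and near the bottom. Repeat at several positions along each strip, using the same magnifications throughout.

7. Note whether the matrix is compact or porous, whether droplets or cavities are visible, and whether any boundary runs continuously parallel to the faces. Check an apparent boundary in another piece to distinguish it from a fracture step.

8. Choose representative images, add scale bars and label the air side.

If the sections are dense and continuous, report a compact film in which no separate layers were resolved. Book the afternoon and proceed as you intended.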